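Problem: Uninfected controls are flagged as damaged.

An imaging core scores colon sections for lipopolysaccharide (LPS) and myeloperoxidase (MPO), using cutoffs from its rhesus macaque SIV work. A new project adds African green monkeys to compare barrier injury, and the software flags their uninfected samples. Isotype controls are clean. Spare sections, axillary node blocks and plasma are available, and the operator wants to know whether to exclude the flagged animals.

Likely cause: The cutoffs do not transfer. Normal green monkey lamina propria holds more LPS and MPO-positive cells than normal rhesus tissue and overlaps some chronically infected rhesus, without a breached barrier.

Remedy: Keep the animals while you make these checks.

1. Replace the shared cutoffs with an uninfected range for each species and tissue. This matters most. Average 100 × positive area / tissue area across 9–12 fields at 200×, with chronically infected rhesus as the positive control.
2. Trace claudin-3 along three or four stitched stretches at 100×, scoring 100 × damaged length / total length.
3. Stain colon and axillary node for LPS-core and E. coli. Healthy green monkeys should have sparse colonic E. coli and almost nothing in the node.
4. Compare with each animal's plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

Call barrier failure when staining exceeds the species' own range alongside epithelial breaks and microbial products in the node. Do not apply a conversion factor, since no reliable fold difference exists. Stain both species together to check for a batch effect.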